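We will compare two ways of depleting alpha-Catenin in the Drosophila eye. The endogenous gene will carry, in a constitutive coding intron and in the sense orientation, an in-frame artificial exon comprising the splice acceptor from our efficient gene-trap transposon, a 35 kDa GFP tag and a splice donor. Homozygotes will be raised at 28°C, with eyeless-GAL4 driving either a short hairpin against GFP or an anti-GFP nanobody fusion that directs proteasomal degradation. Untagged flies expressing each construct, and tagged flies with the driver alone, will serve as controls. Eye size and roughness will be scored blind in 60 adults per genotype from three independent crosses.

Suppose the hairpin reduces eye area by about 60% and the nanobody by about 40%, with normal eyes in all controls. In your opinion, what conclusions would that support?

Both methods depend on the tag, so I would first ask whether some alpha-Catenin escapes it. Transcripts that skip the artificial exon would make normal protein invisible to both reagents. With an efficient acceptor in a constitutive intron, that fraction should be small, and homozygosity leaves no untagged allele. Any escape would also soften both phenotypes rather than create them.

Further downstream, the routes leave different things behind. The hairpin removes mRNA but spares existing protein, while the nanobody must reach the protein, including its junctional pool, and outpace synthesis. Eye area then integrates the timing of that loss with cell death and compensatory growth. This matters if you want to convert area into percentage depletion, but it does not undermine the phenotypic comparison. Your normal controls make reagent toxicity or a substantial defect from the tag alone unlikely explanations.

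I would conclude that both methods produce tag-dependent loss of function, that alpha-Catenin is needed for normal eye development, and that the hairpin gives the stronger phenotype with these constructs and this driver at 28°C. The figures do not mean 60% and 40% protein loss, or that RNAi is generally superior. Anti-alpha-Catenin staining of eye discs would measure depletion itself.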